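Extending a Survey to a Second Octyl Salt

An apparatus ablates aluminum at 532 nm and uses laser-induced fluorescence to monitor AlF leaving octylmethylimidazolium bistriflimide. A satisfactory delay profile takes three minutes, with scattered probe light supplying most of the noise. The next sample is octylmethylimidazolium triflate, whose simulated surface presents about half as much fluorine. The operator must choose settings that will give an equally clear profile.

The customary estimate halves the signal and allows twelve minutes, but it wrongly assumes that exposed fluorine yields AlF equally well from every anion. Triflate gives only about a tenth of the bistriflimide signal, although both contain CF₃ groups. No modest, general correction rescues the estimate, because the error can reverse: tetrafluoroborate roughly equals bistriflimide with much less fluorine showing. Triflate may capture aluminum by coordination, but that explanation is unproven.

Base the plan on a measured signal ratio, r, for the anion in question, beginning with 0.07–0.10 for triflate. Averaging time grows as 1/r² when background dominates, so three minutes becomes five to ten hours. If signal shot noise dominated, it would grow only as 1/r.

Since these starting values derive from a single instrument, confirm them before committing a day. Begin at high fluence, around 42 J/cm², and alternate with the reference at that same setting. Integrate over ablation–probe delay, stopping before wall-scattered AlF arrives. If the yield is lower still, repeat with independently sourced liquid checked by proton and fluorine NMR.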